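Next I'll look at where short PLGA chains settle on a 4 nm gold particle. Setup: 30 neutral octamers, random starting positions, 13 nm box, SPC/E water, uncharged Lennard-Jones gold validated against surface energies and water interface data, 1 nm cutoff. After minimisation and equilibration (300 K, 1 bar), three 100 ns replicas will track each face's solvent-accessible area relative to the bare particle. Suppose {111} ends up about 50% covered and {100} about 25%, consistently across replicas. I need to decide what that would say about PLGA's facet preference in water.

Each face is normalised to its own bare area, so the larger total area of {111} cannot by itself explain the twofold difference. Coverage is also well below saturation, which leaves room for a preference to show.

One concern is that uncharged Lennard-Jones gold omits electronic polarisation, which could shift the competition between water and polymer. To reverse the result, that contribution would have to favour PLGA over water selectively on {100}. Image interactions matter most for ions and charged groups. For neutral esters and water they are modest, partly cancel when one replaces the other, and are similar on both faces. The gold's validation against water interface data further constrains the error, so reversal is unlikely.

Chains might also remain where they first land. However, random arrival would not readily produce the same twofold bias from independent starts. Slow desorption mainly makes the exact ratio less certain as an equilibrium value.

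The result would support a preference of neutral PLGA segments for {111} over {100} in water on this model particle, with about twice the fractional coverage at this loading. Better backbone contact and easier water displacement on {111} are plausible causes, although the ratio should not be read as a binding constant.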